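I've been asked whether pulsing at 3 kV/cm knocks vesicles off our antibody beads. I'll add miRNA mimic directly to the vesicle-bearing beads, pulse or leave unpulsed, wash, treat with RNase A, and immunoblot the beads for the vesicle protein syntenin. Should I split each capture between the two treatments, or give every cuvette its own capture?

I'll be analysing a solid that has sat in a dilute solution, and solids tend to come out carrying some of the solute. That inflates a result whenever the assay responds to the passenger. In loading experiments it does: mimic clings to these beads through washing and RNase, and RT-qPCR counts it as cargo, obscuring the effect of the pulse.

Mimic will presumably cling to mine too. But my blot detects a protein, and adsorbed RNA contributes no syntenin band. The poly(A) block needed for measuring loading would add nothing to this answer.

I'll add mimic directly, as planned, and split each capture, so that differences in capture yield can't pass for pulse damage. I'll wash both halves identically, load equal bead amounts, and compare paired bands within the blot's linear range.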